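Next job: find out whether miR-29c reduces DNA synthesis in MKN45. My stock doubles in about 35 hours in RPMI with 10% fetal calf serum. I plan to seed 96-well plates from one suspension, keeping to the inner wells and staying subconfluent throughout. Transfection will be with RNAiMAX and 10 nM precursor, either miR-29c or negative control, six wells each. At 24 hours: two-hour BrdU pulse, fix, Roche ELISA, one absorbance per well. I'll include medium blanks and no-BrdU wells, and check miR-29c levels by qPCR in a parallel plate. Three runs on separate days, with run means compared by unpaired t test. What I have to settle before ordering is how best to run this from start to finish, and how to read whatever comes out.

One absorbance per well reflects both cell number and incorporation per cell, so fewer cells could mimic reduced synthesis. With a 35-hour doubling time, controls grow about 1.6-fold in 24 hours, and immediate, complete arrest would leave about 38% fewer cells. The real difference should be much smaller, because the precursor takes hours to act and cells already past G1 will generally still divide. A rough estimate is 10% or less, in the same direction as the effect sought. Substantial death or detachment could add more, which a parallel cell count would reveal.

The early reading also limits a negative result, since target proteins may not have declined enough by 24 hours. A 48-hour plate would cover this, although cell counts matter more by then.

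The plan is sound to order and run. Seed roughly 5,000 cells per well, using a short pilot to confirm subconfluence and a linear signal. Transfect the next day from master mixes, interspersing treatments and including reagent-only wells. At 24 hours, pulse with 10 µM BrdU for two hours, then fix, denature and develop according to the kit, keeping substrate times equal. MKN45 includes loosely attached cells, so remove medium gently and consider spinning the plate first. Check that no-BrdU wells lie near the blanks, subtract background, and average the six wells to give one value per condition per run. The unpaired test is usable but loses power if days differ, so a paired test on log means, chosen beforehand, is preferable. Do not test against controls all normalized to 100%. The qPCR supports delivery, although it does not prove activity. A consistent fall in BrdU signal with similar cell counts means that miR-29c reduces DNA synthesis. A fall matched by cell loss shows only fewer cells, and no change means no detectable effect at this dose and time.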